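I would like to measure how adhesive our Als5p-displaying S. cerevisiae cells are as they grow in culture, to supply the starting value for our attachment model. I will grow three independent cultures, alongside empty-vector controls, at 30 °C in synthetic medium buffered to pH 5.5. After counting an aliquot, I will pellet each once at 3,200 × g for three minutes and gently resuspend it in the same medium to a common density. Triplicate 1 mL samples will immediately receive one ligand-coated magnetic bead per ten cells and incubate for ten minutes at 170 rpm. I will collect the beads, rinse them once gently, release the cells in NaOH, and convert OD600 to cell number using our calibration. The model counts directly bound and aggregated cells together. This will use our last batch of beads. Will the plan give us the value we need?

Much of your plan fits the number you want. The beads will collect cells stuck to other cells as well as to ligand, but your model counts both. Releasing them in NaOH should disperse clumps that would distort OD600, the buffered medium keeps the chemistry close to that of growth, and the empty-vector cultures will reveal background sticking. Shaking at 170 rpm resembles ordinary culture agitation, and you need some mixing for cells to meet beads.

Will the cells still be as they were in culture when the beads arrive? A short spin is harmless for most yeast measurements, but Als5p responds to force. Stretching it exposes an amyloid-forming segment, allowing the molecules to cluster into surface patches that strengthen adhesion and aggregation. A yeast cell has a buoyant mass of a few picograms, so at 3,200 × g it presses on its neighbours with roughly a hundred piconewtons, and cells deeper in the pellet bear more. That is on the scale of forces that unfold protein domains. Resuspending the packed cells, even gently, then pulls on whatever adhesin bonds have formed between them.

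Because you add beads immediately, any activation has little time to fade, and any surviving pellet clumps can be captured whole. Both would raise your count, so the model would start with cells stickier than those in your flask. The empty-vector cells lack Als5p and cannot reveal this, while all three cultures could agree closely because they received the same spin. I can't tell you how large the bias would be, and it might be modest, but you would have no beads left to find out.

So I wouldn't rely on the plan as written. The spin serves only to set the density, since the cells return to the same medium, and you can drop it. Count each culture, dilute gently with the same medium at 30 °C to a common density no higher than that of your thinnest culture, and run the bead assay as planned.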